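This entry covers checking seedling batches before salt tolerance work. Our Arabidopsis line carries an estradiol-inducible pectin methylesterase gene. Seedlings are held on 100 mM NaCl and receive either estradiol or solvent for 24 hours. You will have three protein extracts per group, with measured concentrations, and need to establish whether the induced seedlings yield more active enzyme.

1. Use the ordinary extract comparison. It misleads when a treatment stimulates existing enzyme through ions that extraction replaces. Here both groups receive the same salt, and induction changes enzyme abundance, which carries through extraction.
2. Load 5 µg protein per well in equal buffer volumes on one unsupplemented pectin plate, so that conditions match. Include boiled extract to reveal background staining.
3. Incubate overnight at 37°C, stain with ruthenium red, and compare areas. Consistently larger halos after induction indicate more extractable activity, which is what this check requires.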